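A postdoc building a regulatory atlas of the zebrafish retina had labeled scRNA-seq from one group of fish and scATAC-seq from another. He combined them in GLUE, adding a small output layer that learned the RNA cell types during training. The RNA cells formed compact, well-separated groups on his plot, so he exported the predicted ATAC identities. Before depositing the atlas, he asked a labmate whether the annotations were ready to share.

Most people would first try what he did, since putting known labels into training seems bound to help. For RNA-to-ATAC transfer it usually does not, and GLUE tends to lose accuracy even on types that both datasets contain. His plot cannot settle the matter, because separating RNA types is exactly what the extra layer was trained to do.

The labmate recommended removing the layer, retraining on counts, and assigning each ATAC cell by a vote of the 30 closest RNA cells. That version should be deposited unless he can show that his modification is better.

To find out, he needs ATAC cells annotated independently of either model. He should weight the RNA cross-entropy by λ, include zero among the candidates, and hold seeds and voting constant. After picking λ on some fish, he should calculate recall for each shared type in other fish and average it. Only an advantage larger than rerun noise counts. Some methods, such as scDML, do benefit from labels, and the expectation for GLUE rests on human and mouse tissue, so this check is how he would learn whether zebrafish retina differs.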